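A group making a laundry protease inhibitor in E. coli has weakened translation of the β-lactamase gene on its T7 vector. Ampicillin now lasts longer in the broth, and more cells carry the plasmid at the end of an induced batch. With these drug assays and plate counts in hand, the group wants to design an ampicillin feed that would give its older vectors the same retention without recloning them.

First, induce cultures of both vectors with and without ampicillin. Measure retention as selective colonies divided by plain-agar colonies, using plates that both markers tolerate, and subtract old from new in each medium. If the gains match, longer selection did not cause the improvement, so copying the new vector's drug profile gives no reason to expect its retention. The likelier cause, though unproven, is the lower burden of making β-lactamase, which a feed cannot supply. In that case, reclone. Continuous dosing might still help by maintaining selection, but it needs its own test.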